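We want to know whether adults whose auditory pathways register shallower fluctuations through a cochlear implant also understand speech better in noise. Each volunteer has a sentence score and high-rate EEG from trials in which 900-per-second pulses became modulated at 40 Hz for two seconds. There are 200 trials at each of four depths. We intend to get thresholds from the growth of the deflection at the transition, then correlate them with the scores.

Build your predictor from the 40-Hz steady-state response in those trials, after verifying that it is neural. The transition deflection usually disappears below full depth despite continued encoding, so your correlation would rest on inflated or missing thresholds.

Neurons following the envelope contribute a fixed vector to each modulated segment's 40-Hz Fourier coefficient, while background EEG adds scatter. For N segments whose real and imaginary parts have mean m and covariance S, T² = N·mᵀS⁻¹m compares the two. With scatter alone, (N−2)T²/[2(N−1)] follows F(2, N−2).

The implant also contributes a fixed vector. Therefore, first interpolate the unfiltered opposite-mastoid-to-Cz signal from 100 µs before each pulse to 900 µs after. A delay τ produces a lag of 360fτ degrees, so record full-depth modulation at 34, 37, 40 and 43 Hz and divide the unwrapped lag's slope by 360. Neural activity gives 30–50 ms, whereas values near zero make that volunteer unmeasurable.

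Relate speech scores to the shallowest depth with p < 0.05, using ranks that allow ties. These depths are coarse upper bounds, unvalidated against perception. List volunteers without responses separately.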